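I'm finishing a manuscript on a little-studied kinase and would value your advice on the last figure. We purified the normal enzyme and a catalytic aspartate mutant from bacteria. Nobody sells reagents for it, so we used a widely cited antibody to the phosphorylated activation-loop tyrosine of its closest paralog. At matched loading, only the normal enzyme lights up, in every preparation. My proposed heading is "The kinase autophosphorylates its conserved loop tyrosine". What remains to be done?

Your heading needs one more construct, with phenylalanine replacing that tyrosine. The aspartate mutation removes every phosphate the kinase would add to itself, so your blot would look the same if the antibody bound phosphotyrosines outside the loop. Citations, homology and consistent preparations cannot exclude that.

Make the three proteins in parallel. Blot for the paralog epitope, overall phosphotyrosine and total kinase. Provided each protein is clearly detectable, express the phospho-signals relative to total, with the aspartate mutant defining background. Then let the new lane decide:

- If your band disappears while overall phosphotyrosine persists, keep the heading.
- If your band persists, even weakened, the antibody sees something else too. The decrease doesn't measure loop occupancy, as the replacement may alter catalysis.
- If all phosphotyrosine disappears, the result is ambiguous, because you may have made a second dead enzyme.

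In either of the last two cases, locate the phosphate by tandem mass spectrometry. Otherwise, use "The kinase autophosphorylates on tyrosine", identify the antibody and say that the position remains undetermined.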